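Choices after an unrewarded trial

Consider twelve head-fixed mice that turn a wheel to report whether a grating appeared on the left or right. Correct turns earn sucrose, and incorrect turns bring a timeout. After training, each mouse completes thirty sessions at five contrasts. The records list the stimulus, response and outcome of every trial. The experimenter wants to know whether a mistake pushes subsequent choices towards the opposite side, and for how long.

Such records usually arise from a mixture of behaviours. An expert mouse mostly follows the grating, but sometimes turns one way regardless and later recovers. These episodes contribute so many errors that pooling can turn post-error switching into apparent repetition. Trimming session ends leaves the earlier episodes in place.

Make separation by state the primary analysis. Fit a GLM-HMM, a hidden Markov model whose states each have logistic stimulus and bias weights. Compare one to four states on held-out sessions, using several initialisations. Engaged states have steep psychometric curves and few easy errors. Assign trials at posterior probability above 0.8, and check other thresholds.

For each mouse, fit engaged, disengaged and pooled trials with seven lags from the original sequence:

logit P(right) = session bias + contrast terms + Σ(a_k·win_k + b_k·err_k).

The predictors code rewarded and unrewarded choices as +1 for right, −1 for left and zero otherwise. Negative b_k means switching. Flat positive error weights, or repetition rising over consecutive errors, suggest contamination.

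Evidence for reversal comes from one task, and selecting trials can itself create switching. Compare your weights with identically analysed simulations that have states but no history effects.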